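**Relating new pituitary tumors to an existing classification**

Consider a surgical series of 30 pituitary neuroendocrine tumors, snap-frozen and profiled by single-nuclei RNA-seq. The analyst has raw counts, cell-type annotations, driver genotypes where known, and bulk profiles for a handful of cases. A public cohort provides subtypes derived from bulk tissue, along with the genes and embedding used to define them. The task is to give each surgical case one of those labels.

The decisive choice is which nuclei enter the profile. It is tempting to use them all, since the reference tissue was never sorted. Yet a nuclear preparation comes from its own fragment, recovers some cell types better than others, and omits cytoplasmic RNA. Its total is an unreliable copy of bulk tissue, and entrapped normal gland can move a tumor toward reference samples with similar contamination.

Select neoplastic nuclei using markers together with inferred copy number, and add their raw counts within each tumor. Quantile-normalize these sums to the reference's log-scale distribution and subtract platform offsets estimated with genotype taken into account. Using the original variable genes, centered as in the reference, project into the fixed embedding and adopt the label of nearby samples.

Prepare an all-nuclei version as a secondary view. Where the labels conflict, prefer the neoplastic one and examine the normal populations present.

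Findings vary between groups, and subtypes defined chiefly by stromal or immune genes may be missed. Verify the choice for pituitary tumors using the cases with bulk profiles.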